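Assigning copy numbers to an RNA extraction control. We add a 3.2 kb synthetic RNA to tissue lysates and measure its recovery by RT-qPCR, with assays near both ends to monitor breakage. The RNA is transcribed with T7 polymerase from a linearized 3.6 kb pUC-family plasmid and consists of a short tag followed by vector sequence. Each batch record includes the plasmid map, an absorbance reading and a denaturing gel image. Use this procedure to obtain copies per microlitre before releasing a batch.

The RNA in a batch comes both from polymerases that reach the template's end and from those that stop earlier. A pUC-type replication origin can stop approximately half, even though no terminator is annotated. Absorbance counts both products, so a direct conversion misstates copy number, and the missing downstream ends resemble breakage.

1. Measure along the transcribed direction from the start site to the origin's nearest boundary. This sets the usable length, even when motif searches find nothing.
2. Keep the entire control within that limit, which is the decisive step. If it fits, end the template there or earlier by digestion or PCR. Otherwise, add insert DNA to cover the deficit, or amplify an origin-free source with a promoter-bearing primer, updating the assays as needed. Redigesting or amplifying the existing region preserves the stop.
3. Count the T7 promoters in the final template. There must be only one, because additional starts create additional products.
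4. Run a DNase-treated test batch on a denaturing gel, as replacement sequence can also interrupt transcription.
5. Locate any short product's end on the map. An end inside the origin implicates it. An upstream insertion should shift that band by the inserted length, while extending the template downstream should not. These checks matter because the exact site is unresolved, and other origins, orientations and conditions may behave differently.
6. Divide the short and full-length band intensities by their lengths to get S and F, then record p = S/(S + F). This converts stained mass to the fraction of molecules terminated.
7. Investigate any ladder for uncut template. Circles give lengths d + kP, where d is the distance to the stop, P is plasmid length and k is completed laps. Successive rungs hold about 1 − p times as many molecules.
8. If rebuilding is impossible, gel-purify the full-length RNA, allowing for reduced yield.
9. Measure the single-length stock. Copies per microlitre are approximately grams per microlitre × 6.022 × 10²³/(340 × length in nucleotides).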